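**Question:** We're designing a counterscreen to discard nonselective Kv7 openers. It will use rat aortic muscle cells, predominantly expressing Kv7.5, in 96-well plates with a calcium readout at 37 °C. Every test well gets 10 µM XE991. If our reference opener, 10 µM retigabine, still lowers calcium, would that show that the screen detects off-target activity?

**Best answer:** You're counting on a standard treatment to eliminate something, then supplying conditions that favour any survivors. That can turn a remnant into the whole signal. Irradiated soil, for instance, can harbour living bacteria, which may multiply after wetting and be counted as the strain someone added.

Here retigabine could boost the surviving current, so your screen might discard perfectly selective openers. Kv7.5-containing channels can be only about half blocked by 10 µM XE991, and retigabine can more than replace the loss, which it fails to do for Kv7.4. Not every lab finds this, so patch your cells before screening. Compare vehicle, XE991 alone and the combination at increasing blocker doses, and flag compounds only at a dose shown to leave almost no Kv7 current.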